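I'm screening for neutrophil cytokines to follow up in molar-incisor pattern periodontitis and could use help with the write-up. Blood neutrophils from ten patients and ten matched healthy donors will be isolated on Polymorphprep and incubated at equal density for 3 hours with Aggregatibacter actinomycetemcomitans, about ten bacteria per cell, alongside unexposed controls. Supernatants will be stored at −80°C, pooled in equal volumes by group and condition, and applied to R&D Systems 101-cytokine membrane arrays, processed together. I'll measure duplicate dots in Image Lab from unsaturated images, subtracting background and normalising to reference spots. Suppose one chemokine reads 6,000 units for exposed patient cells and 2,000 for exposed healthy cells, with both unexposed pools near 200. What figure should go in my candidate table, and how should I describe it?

Each dot reports labelled detection antibody retained on a patch of capture antibody. Its brightness rises with chemokine concentration, but not necessarily in proportion. An unsaturated image does not exclude saturation of the capture antibody, and reference spots provide no standard curve. A threefold signal difference could therefore reflect a somewhat smaller or considerably larger concentration difference. Reversing its direction is unlikely, since membrane variation would have to reach threefold despite joint processing and normalisation, and the unexposed pools agree.

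What would you see if patients generally responded just like healthy donors? Usually you would get similar dots, but a pool reports the mean and hides its distribution. Assuming a linear response, one patient secreting about 21 times the common level, or two secreting 11 times, would produce your result. That is a large excess, though possible for an inducible chemokine, particularly if a preparation contains extra monocytes. This is a reason to test individuals at follow-up, and does not disqualify the candidate.

Bacterial material could also bind the antibodies and give a signal without chemokine. However, both exposed pools received the same bacterial dose, so this would tend to add a shared background and shrink the ratio. It is a poor explanation for a difference at one particular pair of dots.

I would enter 3.0, labelled as the patient/healthy array signal ratio for exposed cells, with 6,000, 2,000 and the unexposed values alongside. Subtracting the unexposed signal gives 3.2, which changes nothing. Describe it as "an approximately threefold higher signal in pooled supernatant from exposed patient neutrophils on a semi-quantitative array, with one pool of ten donors per group." Give no P value, since duplicate dots are technical repeats. It is a sound candidate, and keeping individual aliquots for ELISA will let you establish the actual concentration difference and how many patients share it.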